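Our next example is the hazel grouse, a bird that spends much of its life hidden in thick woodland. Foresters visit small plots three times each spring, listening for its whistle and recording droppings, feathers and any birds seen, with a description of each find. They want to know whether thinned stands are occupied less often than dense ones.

Counting every find as presence risks filling empty stands with birds, since droppings linger and whistles carry across boundaries. Instead, model each sign as appearing with its own probability p where grouse are present and f where they are absent. To separate these, grade individual finds. A whistle from a bird watched inside the plot is unambiguous, so its f is zero and the plot is confirmed. A whistle alone stays ambiguous. Unmistakably new, identifiable droppings might also confirm, but test that rule by refitting without it.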